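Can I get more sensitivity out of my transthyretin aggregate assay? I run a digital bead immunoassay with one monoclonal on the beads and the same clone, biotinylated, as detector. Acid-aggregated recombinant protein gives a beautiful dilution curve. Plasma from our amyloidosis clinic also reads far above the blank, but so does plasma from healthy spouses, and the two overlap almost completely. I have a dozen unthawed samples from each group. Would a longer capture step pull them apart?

Readings like these arise because a bead lights up whenever its captured molecule offers a second copy of the epitope. Healthy transthyretin is a tetramer, so normal protein probably supplies most of your signal. Longer capture would collect more of that too.

Change the detector. Capture through an epitope accessible in every conformation, and detect one that stays buried until the protein unfolds. Run the old and new detectors side by side on at least ten patients and ten identically collected controls. Keep the pair that separates the groups and leaves the spouses near the blank, even if it is much dimmer. Use your recombinant aggregates only as a positive control, because a strong response to them says nothing about rejecting tetramers.

This design comes from plasma p53, so for transthyretin it is a hypothesis that your comparison will test. The new detector may also bind unfolded monomers. Before calling the signal aggregates, do a pull-down and super-resolution imaging with the same pair, comparing cluster sizes against denatured monomer.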